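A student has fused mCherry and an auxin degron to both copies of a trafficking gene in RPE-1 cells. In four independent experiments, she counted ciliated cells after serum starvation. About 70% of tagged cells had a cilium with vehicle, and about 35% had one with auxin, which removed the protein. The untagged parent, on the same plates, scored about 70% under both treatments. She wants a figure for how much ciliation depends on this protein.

Each cell either builds a cilium or fails to, so the counted fraction estimates its probability of success. Call that probability V with vehicle and I with auxin. Among N cells, NV would normally succeed, and depletion prevents N(V − I) of those successes. Dividing gives the proportional loss, 1 − I/V.

This quantity understates a protein's role when a fluorescent fusion has already weakened it, because V then describes a partial knockdown. The sign would be a vehicle value below that of the untreated parent, P, in the assay of interest. Here both are about 70% on the same plates, so the tagging cost is 1 − 70/70, or about zero. The parent also scores the same with auxin, so the compound alone does not explain the drop.

She should keep the mCherry line and use the ordinary comparison. It gives 1 − 35/70 = 0.5, meaning that depletion roughly halves ciliation. She can calculate this separately for each of the four experiments and report the mean with a confidence interval.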